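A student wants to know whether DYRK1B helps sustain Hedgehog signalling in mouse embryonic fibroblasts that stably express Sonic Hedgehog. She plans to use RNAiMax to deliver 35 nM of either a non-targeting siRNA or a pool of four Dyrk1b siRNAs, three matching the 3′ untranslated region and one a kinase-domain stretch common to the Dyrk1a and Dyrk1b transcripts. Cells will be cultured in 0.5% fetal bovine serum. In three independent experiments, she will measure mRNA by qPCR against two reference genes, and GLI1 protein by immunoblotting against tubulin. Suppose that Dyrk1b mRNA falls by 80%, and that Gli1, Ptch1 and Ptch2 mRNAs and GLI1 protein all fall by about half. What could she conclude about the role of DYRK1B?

Suppose she concludes that DYRK1B sustains Hedgehog signalling, and this later proves wrong. The non-targeting siRNA would have accounted for transfection stress, the reference genes and tubulin for loading, and the Dyrk1b qPCR for loss of the intended transcript. None of them would reveal what else the pool had silenced.

The obvious candidate is Dyrk1a, because one siRNA matches it by design. In an equal mixture that siRNA is present at nearly 9 nM, ordinarily ample for substantial knockdown with RNAiMax. Fibroblasts express DYRK1A, and this kinase can promote GLI1 nuclear accumulation and transcriptional activity. Since Gli1, Ptch1 and Ptch2 are all GLI targets, losing DYRK1A could lower all three, along with GLI1 protein. Their agreement supports a real fall in pathway output but cannot identify the kinase responsible. For this risk to be negligible, the shared siRNA would have to be ineffective, or DYRK1A would have to matter little in these cells. Neither can be assumed. Appreciable co-depletion is likely, and could plausibly explain some or all of a twofold change.

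Seed-mediated silencing of unrelated genes by the other three siRNAs is also possible, but is a lesser concern than a full match to a paralogue that regulates the same pathway.

She could therefore conclude only that this pool reduces Hedgehog target expression. The result cannot distinguish a requirement for DYRK1B, for DYRK1A or for both. She should drop the shared siRNA and test the three untranslated-region siRNAs individually, confirming that DYRK1B falls while Dyrk1a mRNA and protein are preserved. A Dyrk1a-specific knockdown would show the paralogue's contribution. If at least two selective siRNAs reproduce the decrease, and Dyrk1b cDNA lacking the 3′ untranslated region rescues it at near-endogenous levels, she could conclude that DYRK1B helps sustain signalling.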